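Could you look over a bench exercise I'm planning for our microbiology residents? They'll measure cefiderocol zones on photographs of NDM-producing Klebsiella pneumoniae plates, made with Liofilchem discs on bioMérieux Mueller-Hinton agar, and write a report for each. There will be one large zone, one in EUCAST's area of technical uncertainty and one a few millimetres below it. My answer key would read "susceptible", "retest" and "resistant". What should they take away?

Change the third answer to "retest" too, and build the session around that plate. With those discs and agar, commercial microdilution finds roughly three in four such isolates susceptible, so your key would teach residents to rule out a reserve drug prematurely. Others really are resistant by both methods, so mark a guess of "susceptible" wrong as well. Let the large zone stand. For the other two, award full marks for holding the report as pending, requesting iron-depleted broth microdilution and letting the minimum inhibitory concentration decide the category.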